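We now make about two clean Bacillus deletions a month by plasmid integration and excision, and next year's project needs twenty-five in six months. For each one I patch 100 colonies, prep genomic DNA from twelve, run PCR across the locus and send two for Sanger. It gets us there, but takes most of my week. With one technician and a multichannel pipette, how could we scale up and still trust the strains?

Run staggered batches of six, starting every four weeks, and move screening into 96-well plates.

1. Order the deletion plasmids synthesised, with checking primers outside the arms and wholly inside each deleted sequence.
2. Carry two independent integrants per gene, and spot 48 excision candidates onto agar with and without antibiotic by multichannel.
3. Replace genomic preps with colony PCR on twelve sensitive clones, using fresh cells and a parent control.
4. Restreak two positives and confirm plasmid loss with backbone primers and gene loss with internal primers, since a clone with the correct junction can carry a copy elsewhere. Include parent, water and unrelated locus controls, and freeze both if they pass. Genome sequence one alongside the parent, which catches secondary mutations that Sanger misses.

Your technician can handle passaging and PCR while you review results. If you're in B. subtilis 168 and can accept a small scar, transferring BKE or BKK library knockouts and removing the markers with pDR244 is quicker still.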